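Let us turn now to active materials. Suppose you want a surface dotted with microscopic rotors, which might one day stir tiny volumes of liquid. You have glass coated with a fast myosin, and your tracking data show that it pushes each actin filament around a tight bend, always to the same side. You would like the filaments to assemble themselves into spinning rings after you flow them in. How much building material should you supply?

You might expect more material to build more rotors. But filling the chamber aligns filaments into streams, and crowding seems to stop them turning out. Well short of full coverage, you are already waiting longer for fewer rings. So supply just enough for collective behaviour, about fifteen filaments per square micrometre. Count your labelled filaments, then divide by area and labelled fraction to check. Bind, wash, add ATP, and allow about ten minutes. Fifteen is provisional, so for a new material, try a little less and a little more as well.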